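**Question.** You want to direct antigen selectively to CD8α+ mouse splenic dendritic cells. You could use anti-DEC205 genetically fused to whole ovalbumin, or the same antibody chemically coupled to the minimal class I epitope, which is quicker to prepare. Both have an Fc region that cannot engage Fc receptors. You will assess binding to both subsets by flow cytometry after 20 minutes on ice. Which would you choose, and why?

**Model answer.** Fc-mediated background is the familiar concern, but the disabled Fc region removes it from this choice.

The options differ in what is joined to a shared carrier. An addition has its own charge and surface, so identical carriers need not behave identically. A mutant kinase, for example, can work with one purification tag and barely function with another, possibly because the tags affect its stability differently.

Here the addition is antigen. If it attaches to cells independently, it will reach the CD8α− subset too, and responses could be wrongly assigned to CD8α+ cells. Which antigen does so has to be learned by experiment.

I would choose the fusion. The minimal epitope itself binds dendritic cells, even on ice, giving staining that survives receptor blockade, whereas the fusion is selective. I would confirm that 100 µg/ml unlabelled antibody, given 15 minutes earlier, abolishes staining, and that an isotype fusion stays near background. Using the peptide version would require competition with 15 µM free peptide. Attaching CpG to either opens another route, which I would test with 5 µM non-stimulatory phosphorothioate oligonucleotide.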